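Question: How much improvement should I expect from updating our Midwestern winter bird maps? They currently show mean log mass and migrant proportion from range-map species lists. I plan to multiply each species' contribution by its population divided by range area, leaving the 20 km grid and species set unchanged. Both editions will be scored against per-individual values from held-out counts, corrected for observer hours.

Best answer: Uneven survey effort is the standard worry in such scoring, and your correction for hours addresses it.

But you're assuming that rough information about weights must beat none. It needn't, because the gain is limited by how strongly the true weights vary with the trait, while faulty weights can do damage even where there is nothing to gain.

Among North American winter birds, local abundance says almost nothing about mass, and a uniform density across each range probably puts the wrong species in charge. Expect R² to fall for mass, although its slope may improve, and to fall sharply for migrant proportion. Your update could replace a useful map with an uninformative one.

Keep the current edition as your default, since equal species weights usually track abundance-weighted counts at least as well. That means averaging log mass over species, and dividing migrant species by total species. Run the new weights as a trial, regress mapped on observed values at widely spaced sites, and report both R² and slope. Replace a layer only where that comparison favours the change.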